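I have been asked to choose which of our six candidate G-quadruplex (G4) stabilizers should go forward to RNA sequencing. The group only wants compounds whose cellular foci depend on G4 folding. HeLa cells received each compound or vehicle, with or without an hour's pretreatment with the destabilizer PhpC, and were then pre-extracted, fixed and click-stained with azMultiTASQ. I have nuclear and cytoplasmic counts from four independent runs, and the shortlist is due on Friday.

My shortlist depends on what I compare the combined treatment with. Under this staining protocol, PhpC can itself add foci, perhaps half as many again in nuclei and severalfold in cytoplasm. If I ranked compounds by the drop from compound alone to compound plus PhpC, I could discard good candidates.

So I need four means per run and compartment: vehicle (V), compound (L), PhpC only (PhpC baseline, P) and both (PL). I will tabulate P/V first, then calculate R = (PL/P)/(L/V) and test log R against zero across runs. A candidate qualifies if L/V is clearly above one and R is below one. Because a larger denominator lowers a ratio anyway, I also want PL − P below L − V, in images where spots remain separable.

The evidence behind this assay is thin, so I will ask for the same four conditions with γH2AX before we pay for sequencing. Compounds with wide intervals for R will be marked unresolved, since noise is no reason to call them G4-independent.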